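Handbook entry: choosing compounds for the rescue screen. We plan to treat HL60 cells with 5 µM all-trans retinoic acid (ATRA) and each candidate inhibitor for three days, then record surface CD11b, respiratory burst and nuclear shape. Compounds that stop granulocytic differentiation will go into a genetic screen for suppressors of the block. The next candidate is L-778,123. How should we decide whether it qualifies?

1. Do not admit it on the routine panel. Continuous L-778,123 suppresses all three readouts in these cells while granulocytic mRNAs are strongly induced. You could spend months trying to restore a program that is already running.

2. Measure ITGAM, ITGB2 and JAML by RT-qPCR on Day 3. Include untreated, drug-only and ATRA plus vehicle cultures, which give the baseline, the drug's own effect and normal induction. Expect strong induction with ATRA plus drug.

3. Run a washout, because transcripts alone do not demonstrate function. Give 5 µM ATRA and the drug for the first 24 hours, then remove both. Give a control culture a matching ATRA-only pulse so that induction times are equal.

4. Read both pulsed cultures on Day 3. Surface markers and a working burst develop after the drug is removed.

5. Record nuclear shape separately. Nuclei stay unlobulated after washout because the drug disrupts a first-day remodeling step that is separable from differentiation.

6. If transcripts rise and markers and burst develop after washout, leave the compound out of the screen.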